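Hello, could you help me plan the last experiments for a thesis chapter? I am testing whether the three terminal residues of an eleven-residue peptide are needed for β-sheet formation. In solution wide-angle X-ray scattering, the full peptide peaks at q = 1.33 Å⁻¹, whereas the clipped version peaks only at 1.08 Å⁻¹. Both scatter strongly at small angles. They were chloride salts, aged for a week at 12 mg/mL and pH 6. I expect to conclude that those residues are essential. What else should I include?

Your clipped peptide has gained a peak and still scatters strongly, so it appears to be assembled. Using d = 2π/q, its spacing is 5.8 Å, versus 4.7 Å for the parent. β-sheet fibrils can lack the strand reflection when their lattice changes, and 5.8 Å could be sheet stacking despite falling short of 8–12 Å. Those residues may only control packing.

First, collect amide I infrared spectra in D₂O, using trifluoroacetate-free chloride salts at 12 mg/mL, equivalent acidity and one week of age. This matters most. A strong, narrow band near 1620 cm⁻¹ supports β-sheets, even with some disorder near 1650 cm⁻¹.

Next, look for fibrils by cryo-electron microscopy. Fit elliptical cylinders to your small-angle curves and compare areas, πab, from the semiaxes a and b. Thicker or bundled fibrils would support altered packing.

If you find the band and fibrils, conclude that the residues are dispensable for β-sheet formation. Call stacking tentative, since it rests on analogy and needs aligned-sample diffraction. Without the band, consider other conformations.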